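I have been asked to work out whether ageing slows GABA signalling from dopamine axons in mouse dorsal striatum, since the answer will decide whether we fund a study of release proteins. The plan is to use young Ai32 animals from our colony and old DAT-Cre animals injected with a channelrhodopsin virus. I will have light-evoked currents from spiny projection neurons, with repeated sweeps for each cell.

Ordinarily I would compare mean latency between the ages, but here age and expression route change together. These currents start later with Ai32 than with a virus. My young group would carry a technical delay that could hide real slowing, or even make old synapses look faster. Lower opsin levels in the reporter are the likely source, though either route might alter the terminals themselves. I needn't settle that to repair the design.

What I need most is both ages on one route. Injecting young DAT-Cre mice is easiest, with the same virus, dose and expression time as the old ones.

I'll also hold the recording conditions fixed, knowing that this alone would leave the offset. I'll use wide-field 473 nm pulses, 1 ms long at 5 mW/mm², once every 30 seconds, with the bath at 32–34°C. Those are serviceable settings, not demonstrated optima. The bath gets 10 μM each of NBQX and R-CPP against fast glutamate transmission, plus 2–5 μM CGP55845 against GABA-B modulation.

On every sweep I'll time the current's onset from the start of the flash. Each cell then gives me a mean and a standard deviation, and I'll test latency and jitter separately. I mustn't be reassured if the Ai32 cells have tight jitter. Both routes do in dorsal striatum, and a fixed lag adds no scatter.

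If anyone asks whether the old responses are still direct, my yardstick will be the known monosynaptic input in young injected mice. Equal latency and low jitter would support that without proving it. Should late responses also scatter and fail, I'll suspect marginal or polysynaptic activation and start by varying the light power.

Any young Ai32 cells can still contribute to amplitude, kinetics and rundown, which are similar across routes. For the funding decision on slowing, I'll compare injected young mice with injected old mice.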